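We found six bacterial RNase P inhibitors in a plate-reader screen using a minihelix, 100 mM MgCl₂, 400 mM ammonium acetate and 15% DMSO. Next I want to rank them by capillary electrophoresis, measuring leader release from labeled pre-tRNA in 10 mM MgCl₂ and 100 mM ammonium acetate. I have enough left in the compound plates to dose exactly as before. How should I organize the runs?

First run the pre-tRNA reaction without compounds at 0, 0.5, 1, 2, 5, 10 and 15% DMSO, and divide each initial rate by the solvent-free rate. Expect your screening level to suppress cleavage, whatever the detector. RNase P can withstand 30% DMSO on a minihelix in high magnesium and salt, yet only about 2% under conditions like your new ones. Rank compounds only where the ratio stays near one. If your doses require more solvent, dissolve fresh solids in PEG 200, aim for 10% final, and check that solvent the same way.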